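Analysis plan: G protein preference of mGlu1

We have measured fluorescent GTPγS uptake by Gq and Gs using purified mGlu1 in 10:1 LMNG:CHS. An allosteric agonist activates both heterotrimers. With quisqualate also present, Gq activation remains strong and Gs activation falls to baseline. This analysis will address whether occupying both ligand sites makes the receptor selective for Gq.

We will first repeat the comparison in lipid, placing the same preparation in 12% DMPC:CHAPSO bicelles (2.8:1). Detergent can abolish one response while preserving others, so neither healthy Gq activity nor further micelle replicates can settle the question. For each G protein, both single ligands and their combination will be compared with that environment's ligand-free baseline by Dunnett's test. Restored Gs activation will be reported as an environment-dependent loss. We will claim ligand-directed selectivity only if the loss persists in bicelles and in cells given both ligands.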